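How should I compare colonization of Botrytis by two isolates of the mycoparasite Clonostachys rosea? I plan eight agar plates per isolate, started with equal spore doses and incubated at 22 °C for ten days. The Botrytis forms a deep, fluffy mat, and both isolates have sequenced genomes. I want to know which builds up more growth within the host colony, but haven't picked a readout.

People usually ask about unequal inoculum first, but your matched spore doses deal with that. Pay attention instead to the fact that your quantity is spread through a mat with depth. Whenever one thing grows within another, the outside reveals little about how far down it goes or how tightly it is packed.

Your Botrytis mat could conceal Clonostachys, so scoring the overgrown area could read low and make a heavy colonizer look ordinary. Trichoderma is known to cause this trouble, both by invading along the agar below a colony and by growing more densely over an equal area. For your pairing it is only a suspicion. Vertical sections through the contact zone of spare plates, with labelled isolates if available, should show whether growth is buried.

I would measure DNA from the whole colony, which takes in either kind of growth. Photograph each plate, then collect all mycelium within the Botrytis outline, right down to the agar, leaving any Clonostachys outside it. A plug could miss a patchy invasion. Weigh, freeze and homogenize the harvest, and extract a weighed portion.

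Use the genomes to choose a Clonostachys-specific, single-copy target, and confirm that Botrytis DNA alone gives no signal. Run absolute qPCR against a tenfold standard series, correct for dilution and for the fractions of eluate and harvest used, and compare log10 copies per colony between isolates.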